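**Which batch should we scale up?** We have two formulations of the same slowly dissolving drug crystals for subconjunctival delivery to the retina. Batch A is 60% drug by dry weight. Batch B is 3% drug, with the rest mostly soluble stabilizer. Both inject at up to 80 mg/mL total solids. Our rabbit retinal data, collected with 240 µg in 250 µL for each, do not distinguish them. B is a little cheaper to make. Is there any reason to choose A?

Yes, A lets you inject a much smaller volume, an advantage you hid by diluting both to 250 µL.

Minimum volume equals dose/(drug fraction × maximum solids concentration). A needs 240/(0.60 × 80) = 5 µL, while B needs 100 µL. At equal doses of slowly dissolving particles, that reduction could raise retinal levels severalfold. A big bleb touches more sclera, but it may lose more through conjunctival blood flow, lymphatics and reflux.

Evidence for this is limited and the cause is unconfirmed, so check before scaling up. Test A at 5 and 100 µL, varying only saline, and add B at 100 µL. Verify the expelled dose, inject posteriorly, note leakage and measure retinal drug after a week with an assay sensitive enough for the dilute groups. Allow 1 + 16(s/ln 3)² animals per group, where s is the standard deviation of your natural-log concentrations. That gives about 80% power for a threefold difference at two-sided 5%.

Then compare costs at the retinal exposure each batch can achieve.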